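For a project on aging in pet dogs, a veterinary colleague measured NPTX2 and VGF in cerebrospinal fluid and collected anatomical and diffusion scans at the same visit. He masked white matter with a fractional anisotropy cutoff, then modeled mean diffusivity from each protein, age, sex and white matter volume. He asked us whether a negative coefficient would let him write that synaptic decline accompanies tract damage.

It would not be enough. A dog with roomy ventricles may have both more dilute protein and more fluid in its white matter voxels, giving that same negative coefficient. Neither the cutoff nor white matter volume excludes this. He should regress total ventricular volume on intracranial volume and enter the standardized residual as a covariate, protein by protein and tract by tract, keeping the same dogs. The concern rests on limited human evidence, so he should report both fits with confidence intervals. Marked shrinkage leaves the association entangled with ventricular enlargement, without proving it false.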